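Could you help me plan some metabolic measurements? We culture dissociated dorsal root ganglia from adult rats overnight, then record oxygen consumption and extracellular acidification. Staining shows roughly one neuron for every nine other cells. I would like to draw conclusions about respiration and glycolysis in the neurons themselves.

Most people would purify first, but that risks losing large neurons, which probably dominate both signals already. Evidence for this is thin, so test it. Shortly after plating on bare plastic, wash sister wells repeatedly to dislodge the loosely attached neurons. Assay them beside mixed wells the next day, then stain to confirm that neurons left and plenty of other cells stayed. For each background-corrected readout, divide the washed rate by the mixed rate and multiply by the mixed-to-washed ratio of non-neuronal counts. If that share cannot explain your effect, leave the culture unpurified.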